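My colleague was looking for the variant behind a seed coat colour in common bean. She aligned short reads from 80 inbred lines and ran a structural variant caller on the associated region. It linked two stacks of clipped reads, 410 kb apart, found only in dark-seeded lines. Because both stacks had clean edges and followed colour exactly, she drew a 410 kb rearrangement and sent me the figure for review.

The figure is premature. If dark lines contain DNA missing from the reference, its reads can stack on a short repeat at an unaltered site, with equally clean edges and equally perfect association. How often this happens is unknown, so test both positions.

Amplify across each in dark and pale lines, allowing for unexpectedly long products, and obtain long reads. Put the recovered allele into the reference, remap the panel, and confirm that both stacks go away. Meanwhile, remove the drawn breakpoints and state only that colour-associated clipped reads map there.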